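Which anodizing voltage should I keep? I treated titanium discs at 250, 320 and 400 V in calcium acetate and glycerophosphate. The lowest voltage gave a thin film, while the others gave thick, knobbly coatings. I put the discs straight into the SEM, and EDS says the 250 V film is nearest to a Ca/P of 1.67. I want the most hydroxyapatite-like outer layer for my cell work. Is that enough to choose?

Your numbers arise from X-rays generated throughout the top micrometer or more of the coating, which then escape through an uneven surface. On a thin film, that blends the outer calcium phosphate with the titania-rich layer below. Face-on ratios from coatings like yours can exceed section values by up to about 0.5, so a calcium-poor film can look ideal while real apatite looks too calcium-rich. The offset varies, so you cannot simply subtract it.

Keep all three voltages and get thin-film diffraction patterns. Then cut perpendicular sections, mount them in conductive resin, polish, and check that the edge is intact. At 12 kV, run at least three separate line scans per voltage from metal to resin.

Average the outer 2 µm of coating, excluding voids and stopping short of the inner layer. If your thin film is around 1 µm, use 0.5 µm and expect some blending. Compute mean Ca over mean P in atomic percent for each scan, then compare means and spreads.

The evidence for this approach is modest, so confirm your winner by diffraction. Report today's numbers too, because wet polishing may wash out calcium salts.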